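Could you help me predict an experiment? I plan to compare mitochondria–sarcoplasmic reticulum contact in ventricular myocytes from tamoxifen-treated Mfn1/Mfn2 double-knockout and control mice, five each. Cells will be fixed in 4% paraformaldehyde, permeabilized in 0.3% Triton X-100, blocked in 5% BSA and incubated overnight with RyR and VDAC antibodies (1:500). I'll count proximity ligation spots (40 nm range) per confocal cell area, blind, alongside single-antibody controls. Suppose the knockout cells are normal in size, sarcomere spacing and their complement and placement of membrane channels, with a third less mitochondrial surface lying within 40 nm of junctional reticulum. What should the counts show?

Let's start with what makes a spot. We need an antibody on RyR and another on VDAC, close enough for their probes to ligate, so we are sampling the places where the edge of a junction meets a mitochondrion. With cell size, sarcomere spacing and channel complement unchanged, the number of eligible pairs should roughly follow the apposed surface.

Now we can ask what the processing does to that gap. Paraformaldehyde crosslinks proteins and can shrink cells or mask epitopes, while Triton strips lipid from the very membranes whose spacing we care about. Could that erase the difference? The channels would have to drift by tens of nanometres, or be extracted differently between genotypes. But we fix first, tying them into a dense protein network, so we mostly expect a shared change in detection efficiency. The overnight incubation acts on that already fixed structure.

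BSA reduces nonspecific sticking without bridging the probes, and our single-antibody controls will reveal much of the remaining background. If background made up a fifth of the control count, a 33% fall would appear as about 27%, which leaves the reading intact. Tamoxifen can transiently stress Cre-expressing hearts, but the structural changes that could mislead us are excluded by your premise.

Finally, amplification turns each ligation into a spot several hundred nanometres wide, so crowded spots could merge and compress the difference. That needs something approaching one spot per square micrometre. Only a small fraction of RyRs lie within reach of VDAC, and only some of those pairs yield a product, so we should usually have separable spots, as the images will show.

We should therefore see fewer spots per cell area in the knockouts, roughly two-thirds of the control value or slightly above, with few spots in the single-antibody controls. That fall would reflect the reduced contact between mitochondria and junctional reticulum.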